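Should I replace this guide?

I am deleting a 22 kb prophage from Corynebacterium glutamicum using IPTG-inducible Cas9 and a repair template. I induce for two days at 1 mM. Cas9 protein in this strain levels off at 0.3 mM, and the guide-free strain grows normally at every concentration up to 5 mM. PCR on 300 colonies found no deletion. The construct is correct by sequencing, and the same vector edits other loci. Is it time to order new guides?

Yes, order new guides.

A guide can be rejected unfairly when Cas9 is toxic and the inducer has been kept low so that the culture can grow. Cas9 may then be limiting, and about one generation at several times the growth-arresting concentration, followed by plating without inducer, can recover deletions that days of mild induction missed.

Your Cas9 level, however, reaches its plateau at 0.3 mM, and you used 1 mM. Growth never forced you to hold back, so this guide has already had all the Cas9 your promoter can supply. A brief exposure to more IPTG would add nothing.

Finding no deletion among n colonies puts the frequency below about 3/n with 95% confidence, or about 1% for you. The guide may not be completely inactive, but replacing it is a better use of time than further screening.

Choose two or three guides at different positions in the prophage and induce as before. Confirm candidates by PCR from outside the homology arms and by sequencing. If every guide fails, examine the repair template next.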